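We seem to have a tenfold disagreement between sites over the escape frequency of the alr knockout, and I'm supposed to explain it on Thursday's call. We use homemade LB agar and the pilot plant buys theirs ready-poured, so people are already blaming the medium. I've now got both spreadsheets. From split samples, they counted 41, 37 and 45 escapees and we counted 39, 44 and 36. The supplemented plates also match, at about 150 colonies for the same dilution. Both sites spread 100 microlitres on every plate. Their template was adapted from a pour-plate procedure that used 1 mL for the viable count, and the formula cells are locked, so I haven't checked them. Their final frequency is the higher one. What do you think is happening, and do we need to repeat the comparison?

The discrepancy is almost certainly in the calculation, most likely because their template still assumes 1 mL for the viable count. If you plate 0.1 mL and the formula divides by 1 mL, the viable titre comes out ten times too low and the escape frequency ten times too high. That matches both the size and the direction of the disagreement.

The medium isn't responsible. Their escape counts average 41 and yours about 40, well within counting noise, and the supplemented plates agree too. The two sites have effectively obtained the same result, so I wouldn't repeat the comparison.

You can confirm this without unlocking anything. Type your raw counts into a copy of their sheet, and it should return ten times your frequency. Then look at the viable titre it reports. For example, 150 colonies from 100 microlitres of a millionfold dilution is 1.5 × 10^9 per mL, whereas the old volume would give 1.5 × 10^8. Work out the frequency by hand as well, so that you have checked your own sheet. Since the plated volumes are equal, they cancel, leaving escapees divided by the product of the supplemented count and its dilution factor, adjusted for any concentration or dilution of the escape sample.

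If their titre turns out to be right, look for a dilution exponent that is off by one, or a tenfold concentration step that only one sheet accounts for.

On Thursday, show the raw counts side by side, followed by the hand calculation. I'd say that the sites agree experimentally and that the difference arises in the conversion to a frequency. Ask the template's owner beforehand to confirm the formula and make plated volume a visible input. Earlier results from that template will need recalculating wherever 100 microlitres was spread, although this error would have overstated escape, so it wouldn't have hidden a containment failure.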